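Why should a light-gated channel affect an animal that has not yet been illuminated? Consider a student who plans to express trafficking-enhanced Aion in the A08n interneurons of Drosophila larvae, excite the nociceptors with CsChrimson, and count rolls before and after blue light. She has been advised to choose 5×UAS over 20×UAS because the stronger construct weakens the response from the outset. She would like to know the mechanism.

The mechanism is unsettled. The channel might conduct in darkness, the fusion protein might stress the cell, or stray light might activate it unintentionally. Lowering expression should help in all three cases, so the student need not choose among them.

The effect itself is straightforward. Larvae expressing this opsin from 20×UAS in A08n show impaired nociceptive behaviour before any activating light, although the evidence comes from one behavioural measure in that one cell pair. The "before" trial of such an animal therefore cannot stand for normal behaviour. Nor is so much opsin needed, since 5×UAS supplies enough for blue light to inhibit the response.

She should insert Aion-ts-mScarlet-ER at attP2 using the 5×UAS vector pUAST-AttB. The larvae are raised in darkness at 25 °C on yeast paste containing 5 mM all-trans-retinal, and handled under dim red light. Scoring blind, she should count rolls first in these larvae and in identically raised ones lacking only Aion. She should then activate the opsin, starting with 30 s of 460 nm light at 0.08 mW/cm², and count again.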